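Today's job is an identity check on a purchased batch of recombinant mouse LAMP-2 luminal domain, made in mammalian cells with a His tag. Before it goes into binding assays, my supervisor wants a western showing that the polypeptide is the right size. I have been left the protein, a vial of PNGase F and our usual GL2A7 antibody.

If I simply digest and probe, I will probably see nothing, because GL2A7 tends to stop recognising LAMP-2 after PNGase F. I might then reject a good batch. Sizing needs an antibody proven to bind the digested protein. This construct lacks the cytoplasmic tail, so I will validate anti-His and look near 0.11 kDa per residue, plus something for O-glycans. Reports on GL2A7 conflict, so I will try both antibodies on digested and enzyme-free aliquots. A shifted His band with no matching GL2A7 band would show that the protein is still there.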